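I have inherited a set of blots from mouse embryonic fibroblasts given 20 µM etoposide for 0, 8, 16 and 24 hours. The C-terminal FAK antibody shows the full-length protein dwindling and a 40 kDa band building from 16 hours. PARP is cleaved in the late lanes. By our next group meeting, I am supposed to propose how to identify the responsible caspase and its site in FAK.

A C-terminal antibody sees both FAK fragments and FRNK, a 40 kDa protein expressed from a promoter inside the FAK gene. Etoposide can induce FRNK while FAK disappears independently, so my PARP result does not connect the two bands. I first need to know whether the lower one requires FAK. I will treat fibroblasts with an upstream FAK exon disrupted, checking that their allele spares FRNK. If the band still appears, it cannot have been cut from FAK. Site mutants can wait, since endogenous FRNK would show up beside every one.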